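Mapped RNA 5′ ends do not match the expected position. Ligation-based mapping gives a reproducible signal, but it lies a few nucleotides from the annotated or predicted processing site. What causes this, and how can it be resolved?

Most often the mapped end is real and the annotation is approximate, especially if it was predicted or transferred from another organism. First exclude a bookkeeping error by aligning a few raw adapter junctions by hand.

- A constant offset across unrelated RNAs suggests adapter or barcode trimming, soft clipping, or mixed coordinate conventions. Correct the pipeline against a well-established end, checking both strands.
- A downstream shift, often with a short ladder, suggests exonuclease trimming after cleavage. Map the end in the relevant 5′ exonuclease mutant and see whether it moves back.
- An upstream shift may be a precursor awaiting final trimming. Compare it with the mature species on a high-resolution northern.
- Ligation may favour a minor, accessible end. Denature the RNA first, use an adapter with randomised 3′ bases, and add 10 to 15% PEG 8000.
- The expected end may be unligatable. Pretreat separate aliquots with T4 polynucleotide kinase for hydroxyls, or RppH for triphosphates and caps. In B. subtilis lacking RNase J1, hydroxyl ends from EndoA or the glmS ribozyme can be trimmed to monophosphates, so they map 2 nt downstream, sometimes further.

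The quickest experimental discriminator is primer extension on the same RNA, using a labelled primer 50 to 100 nt downstream and a sequencing ladder made with that primer. If both methods agree, report the measured position. If they differ, suspect an unligatable end, ligation bias or a structure-induced reverse transcriptase stop, and settle it by nuclease protection. Establishing the original cut may also require mapping the upstream fragment's 3′ end.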